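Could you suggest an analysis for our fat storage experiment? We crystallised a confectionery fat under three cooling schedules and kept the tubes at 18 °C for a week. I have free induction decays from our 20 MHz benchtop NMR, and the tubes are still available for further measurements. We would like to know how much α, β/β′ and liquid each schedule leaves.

Remeasure, following 100 µs of free induction decay with CPMG echoes covering the liquid decay. Fitting one function per phase can invent substantial α, because its Gaussian absorbs poorly described β/β′ signal.

Fit amplitudes only, by non-negative least squares. Restrict α Gaussians, exp[−½(t/T)²], to 11–13 µs. Give β/β′ both exp[−½(Bt)²]·sin(At)/(At), with A spanning 0.145–0.190 rad/µs, and 17–45 µs exponentials. Calibrate B on well-tempered fat, then fix it. Add semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials.

Divide each class sum by the total. These semi-quantitative fractions need diffraction spot checks.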